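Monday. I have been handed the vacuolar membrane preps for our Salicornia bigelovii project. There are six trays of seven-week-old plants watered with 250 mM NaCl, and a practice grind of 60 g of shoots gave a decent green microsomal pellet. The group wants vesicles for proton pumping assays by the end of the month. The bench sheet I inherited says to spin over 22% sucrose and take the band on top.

That sheet only works if the vesicles are lighter than about 1.09 g/mL. Shoot tonoplast in this species is estimated at 1.11–1.13, or 26–31% sucrose by weight. I would be throwing most of it away with the bottom of the tube.

I shouldn't treat those figures as exact, though. They are inferred from fraction positions, and preparation conditions may contribute. I need a profile of my own.

I'll measure sap osmolality and bring the grinding buffer up to it with sucrose. EDTA and magnesium must stay fixed between preps, or ribosome retention will shift the ER around. Fresh microsomes will go onto a continuous 20–45% gradient overnight, for about 14 hours at 100,000 × g and 4°C.

Next morning I'll draw twelve equal fractions and get each one's weight percent sucrose, w, from the refractometer. Then 0.998 + 0.0038w + 0.000017w² gives me g/mL at 20°C. All twelve get probed for V-ATPase, plasma membrane P-type H⁺-ATPase and thylakoid PsbA. Since I expect to cut deep, I want ER and mitochondrial markers as well.

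What could fool me? A clean top fraction with hardly anything in it could. I'll therefore plot the percentage of total tonoplast marker beside the value per milligram.

Once I see the peak, I can pool it and set routine steps just either side of it. If I can't get the overnight slot, I'll try 23% over 33% for two to three hours at 100,000 × g and take the band between those layers. That recipe is untested, so the upper band and pellet stay on ice until I have assayed all three.

I won't use carbonate or urea, which would leave leaky vesicles and dead pumps. Nor can I assume these fractions pump. I need to see fluorescence quenching that bafilomycin prevents and ammonium reverses.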